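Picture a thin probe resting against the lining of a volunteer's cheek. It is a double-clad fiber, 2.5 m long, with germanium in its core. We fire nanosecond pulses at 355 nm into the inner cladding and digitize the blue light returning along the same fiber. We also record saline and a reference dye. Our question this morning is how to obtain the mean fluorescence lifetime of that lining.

The usual approach is to filter out unwanted colors and average the arrival times, but the fiber fluoresces in the tissue's own colors. Here, a background of only 4% would pull that average forward by about a nanosecond.

Now ask where the background starts. You might imagine the entire fiber glowing, yet it comes mostly from the entrance, probably because ultraviolet light in the core is quickly absorbed, while cladding light hardly overlaps the core. The cheek's signal requires a journey to the tip and back, which puts it 25 ns behind.

So we separate them by time. Find the pulse that saline lacks, and open a window in the trough before it rises. Keep five to seven lifetimes, subtract the baseline, and compute the intensity-weighted mean arrival time. Repeat for the dye. The tissue lifetime equals the tissue mean, minus the dye mean, plus the dye's known lifetime.

Experience with this is narrow, so always verify that your blank is level within the window and your detector never saturates.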